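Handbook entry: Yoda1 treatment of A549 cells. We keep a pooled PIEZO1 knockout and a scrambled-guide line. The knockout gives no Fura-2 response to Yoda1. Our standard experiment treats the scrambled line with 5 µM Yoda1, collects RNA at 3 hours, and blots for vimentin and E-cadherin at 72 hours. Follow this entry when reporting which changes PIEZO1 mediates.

1. Measure every endpoint in both lines side by side, with time-matched vehicle, several doses and at least three independent experiments. Fura-2 reports minutes of activity, whereas days of exposure may let Yoda1 act through other routes.
2. Calculate each endpoint's retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control), because transcript responses can fade while protein changes partly persist. Zero means full dependence and one means none.
3. Report uncertainty and test the genotype-by-treatment interaction, matched by experiment. Weak control responses make R unstable, so base claims on strong responses with low R.
4. Genotype the pool and confirm calcium loss at every passage, up to the highest dose, because functional cells can remain.
5. Compare baselines, check ATP and EGF responses, and confirm with siRNA, to catch unrelated defects.
6. Test validated null clones before calling a residual off-target, since leftover functional cells could explain it.

Slow effects often disappear with PIEZO1 loss, even at four days, but labs' results are mixed. Assume neither outcome until you have checked our cells.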